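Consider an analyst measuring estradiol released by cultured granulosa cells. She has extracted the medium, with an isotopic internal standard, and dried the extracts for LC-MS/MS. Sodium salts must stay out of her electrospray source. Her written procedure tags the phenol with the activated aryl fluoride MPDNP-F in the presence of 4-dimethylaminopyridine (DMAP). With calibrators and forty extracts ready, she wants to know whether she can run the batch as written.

She can, and she should keep the DMAP. Whether an organic base is suitable depends on the tagging reagent, so that is the first thing to look up.

DMAP becomes costly when estradiol is treated with a sulfonyl chloride. Relative to carbonate buffer, one should expect less than half the product from pyridine-3-sulfonyl chloride and roughly two-thirds from dansyl chloride. For those reagents, quinuclidine in acetonitrile is the better starting choice, since it preserves the yield without inorganic salts. This analyst, however, is using an activated aryl fluoride. No sulfonylation takes place, and DMAP does promote the reaction of MPDNP-F with estradiol. Quinuclidine promotes it too, but that is no reason to rewrite her procedure.

She therefore adds MPDNP-F and DMAP to the dried extracts and incubates them for the prescribed time at the prescribed temperature, treating calibrators, blanks and controls alike. She sends the early-eluting base to waste and reads concentrations from the calibration curve of analyte to internal standard area ratios. As in any trace assay, a low control prepared in medium confirms adequate sensitivity.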